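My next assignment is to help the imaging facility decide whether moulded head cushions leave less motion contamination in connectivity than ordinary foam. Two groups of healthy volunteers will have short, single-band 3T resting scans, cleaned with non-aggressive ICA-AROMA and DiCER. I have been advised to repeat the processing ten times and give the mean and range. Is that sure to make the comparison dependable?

I can rely on it to expose the spread caused by processing, but it will not make any single run more stable, and ten is only a starting value.

That spread is real in scans like ours. ICA-AROMA reaches different components from different starts, which shifts the cohort's motion-connectivity correlations, or QC-FC. DiCER widens the shifts, and five iterations can even change the sign of mean QC-FC. With one run, seeded or not, I could credit the cushions with a difference that came from the decomposition.

I will therefore lock preprocessing and exclusions, then launch ten differently seeded runs. Each gets its own nuisance regression, DiCER, filtering and connectivity estimates. Within each group and run, I will correlate all edges with mean framewise displacement and calculate mean QC-FC and distance dependence.

I will book ten times the computing and give the facility the mean, minimum and maximum for each group and for their difference. I will count a cushion advantage only if it survives across the runs.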